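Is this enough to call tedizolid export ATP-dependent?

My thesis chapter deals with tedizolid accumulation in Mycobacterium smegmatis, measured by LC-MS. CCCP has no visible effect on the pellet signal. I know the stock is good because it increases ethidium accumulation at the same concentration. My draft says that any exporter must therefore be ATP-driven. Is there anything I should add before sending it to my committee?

Change that sentence to "CCCP had no detectable effect on tedizolid accumulation." Your control shows that ethidium responds, but another substrate can stay flat even where genetics implicates a proton-driven pump. The evidence is limited and the reason unsettled, so check whether matching cell density and incubation time changes anything.

To claim efflux, you need three further experiments.

First, silence candidates from both proton-driven and ATP-driven families by inducible CRISPRi for 18–24 hours, with non-targeting and same-family controls.

Second, compare living cells with cells fixed after depletion (4% paraformaldehyde, one hour). Within each group, calculate R = accumulation with depletion / accumulation without it, correcting for internal standard, starting drug signal and optical density. Fixation stops pumps but preserves gross envelope damage, so R above one in living cells alone suggests efflux. If both ratios rise, suspect permeability. This assumes that fixation worked and that uptake and breakdown don't depend on metabolism.

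Third, complement with guide-resistant active and transport-inactive versions at comparable expression. Measure tedizolid, since inactive protein can partly rescue growth. Reversal by the active version alone supports efflux, though it doesn't prove direct transport.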